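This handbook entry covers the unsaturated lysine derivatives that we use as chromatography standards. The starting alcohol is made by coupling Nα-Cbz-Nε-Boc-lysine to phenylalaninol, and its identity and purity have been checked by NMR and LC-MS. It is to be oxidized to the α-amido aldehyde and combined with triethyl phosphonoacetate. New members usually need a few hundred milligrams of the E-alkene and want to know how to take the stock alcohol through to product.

1. Identify where the phosphonate is, because this decides whether the stock alcohol can be used directly. When a phosphonoacetamide on lysine must reach an aldehyde in the same molecule to form a 12-membered ring, closure is often poor. That case calls for 2,4-dimethoxybenzyl on the ε-nitrogen, since placing it on the amide next to the aldehyde can prevent cyclization, probably by hindrance. Here the phosphonate is a separate reagent. Nothing has to fold, so run a normal olefination with no added amide substituent.

2. Stir the alcohol with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for about 90 minutes, checking by TLC. This mild oxidant helps preserve the adjacent stereocenter.

3. Wash with thiosulfate and bicarbonate to remove oxidant and acid, then dry and concentrate without heating. Use the aldehyde promptly, because it can epimerize on storage or on silica.

4. Combine triethyl phosphonoacetate and dry LiCl (1.2 equivalents each) with DIPEA (1 equivalent) in dry acetonitrile. Lithium makes the phosphonate more acidic, allowing a mild base to work.

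5. Add the aldehyde to reach about 0.1 M and stir at room temperature until it is consumed. High dilution would only slow this reaction between two molecules.

6. Quench with aqueous ammonium chloride, extract with ethyl acetate, and wash with water to remove phosphate salts. Purify on silica to separate leftover phosphonate. Avoid strong acid, which would remove Boc.

7. Confirm the mass and look for a vinyl coupling of 15–16 Hz, which establishes the E geometry. Inspect the NMR and HPLC trace for a second diastereomer, since an epimer has the same mass and would compromise the standard.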